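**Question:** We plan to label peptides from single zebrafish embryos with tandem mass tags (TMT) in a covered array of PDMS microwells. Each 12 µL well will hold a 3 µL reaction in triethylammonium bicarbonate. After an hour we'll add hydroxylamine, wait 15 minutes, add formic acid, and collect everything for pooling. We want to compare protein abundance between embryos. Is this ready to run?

**Best answer:** Your recipe was developed in one material and will run in another. A protocol's good record covers only the containers it was used in, because walls can respond to reagents and their products.

Here the last two additions meet PDMS instead of polypropylene. If gas forced liquid from some wells, those embryos would seem to contain less protein.

In PDMS channels, hydroxylamine followed by formic acid can cause bubbling and darkening, possibly because the acid decomposes hydroxylamine. For microwells this is only a suspicion, so photograph a blank array after each addition before committing embryos.

Include wells with the quench that avoids the trouble in channels: add 1 µL of 200 mM Tris, pH 8, shake for an hour, then add 4 µL of 10% formic acid. The resulting 8 µL fits, and your buffer can stay. Adopt Tris if those wells remain as clear as they were after labeling.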